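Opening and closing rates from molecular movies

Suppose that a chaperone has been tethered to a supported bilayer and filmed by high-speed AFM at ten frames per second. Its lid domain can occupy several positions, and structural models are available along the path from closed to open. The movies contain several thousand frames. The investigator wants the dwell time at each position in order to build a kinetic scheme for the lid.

Dwell times depend on correct frame labels, since one mislabeled frame can create two false transitions. A tethered protein shifts between scan lines, roughening its outline. Correlation with static templates weights every pixel equally, so these edges can outweigh the lid, even with a known tip and restricted tilt.

Cluster molecular dynamics snapshots into states, then render at least a million image pairs with varied tips and orientations. One partner is clean. Build the other line by line, drawing fresh Gaussian offsets from the initial pose, with starting standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane. Increase these until the simulations cover the observed roughness.

Train a vision transformer to classify and denoise, minimizing cross-entropy plus 100 × mean squared error against the clean partner. Assign states first, and fit orientation afterward using only the assigned structure.

Experimental validation remains limited, so test on distorted images from held-out trajectories and merge confused states before counting dwells. Lid transitions within a single frame are not modeled.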